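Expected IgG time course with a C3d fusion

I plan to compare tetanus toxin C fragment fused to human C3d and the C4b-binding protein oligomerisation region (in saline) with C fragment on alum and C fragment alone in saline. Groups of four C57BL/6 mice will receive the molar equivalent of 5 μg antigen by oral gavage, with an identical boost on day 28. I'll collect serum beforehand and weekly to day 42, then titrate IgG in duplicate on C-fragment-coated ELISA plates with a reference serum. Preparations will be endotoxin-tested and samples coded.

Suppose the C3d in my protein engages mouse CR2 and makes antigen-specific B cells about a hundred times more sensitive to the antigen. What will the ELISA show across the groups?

I find it easiest to follow the protein after it leaves the gavage needle. It lands in the stomach, unprotected, where acid and pepsin begin unfolding and cutting it. Over the next minutes to an hour or so, what remains passes into pancreatic proteases. Any survivor must then cross mucus and epithelium, with C3d still folded and joined to its antigen, before it can engage CR2 and the antigen receptor on the same B cell.

Could a hundredfold gain in sensitivity cover those losses? The dose is only about 100 pmol of C fragment. Intact uptake of an unprotected protein is usually well below 1%, and a rough allowance of 0.01 to 0.1% leaves 0.5 to 5 ng. Even multiplied by a hundred, that resembles a small dose without an inflammatory stimulus, and it generously assumes that the linkage survives. Some particles may reach Peyer's patches, but nothing here targets them there, and the gut tends to ignore or tolerate soluble protein.

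Alum does not rescue the comparison. Its usual action depends on being injected into tissue, and swallowed alum is not an effective mucosal adjuvant. I also wonder whether C fragment is a poor antigen for revealing a C3d benefit, since a strong response could leave little room for improvement. That would require high control titres, which are very unlikely with this delivery.

I therefore expect all three groups to stay at or near pre-immune levels through day 42, with no convincing rise after the day 28 boost and at most an occasional weak responder. The reference serum should titrate normally. This would say nothing against C3d's activity. To test it, I would give both doses subcutaneously, intramuscularly or intraperitoneally. Then I would expect IgG by about days 14 to 21 and a rise after boosting, with the fusion and alum groups above C fragment alone.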